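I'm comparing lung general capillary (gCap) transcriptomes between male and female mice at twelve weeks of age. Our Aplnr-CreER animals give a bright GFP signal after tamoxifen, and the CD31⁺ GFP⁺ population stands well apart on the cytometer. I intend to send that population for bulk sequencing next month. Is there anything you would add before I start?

Yes, check for artery and vein cells, since uneven recovery could masquerade as a sex difference. They make up about 4% of labeled cells in tissue, possibly more given hard-to-see vessels, and their share of your sort is unknown. Bright GFP won't distinguish them, and labeled venules even express Gpihbp1.

Try adding CD157 exclusion and Kit-high selection, with fluorescence-minus-one controls. These stains need validating, so confirm in both sexes that Gja5, Slc6a2 and Amigo2 drop compared with your original population. Until then, call your samples gCap-enriched.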